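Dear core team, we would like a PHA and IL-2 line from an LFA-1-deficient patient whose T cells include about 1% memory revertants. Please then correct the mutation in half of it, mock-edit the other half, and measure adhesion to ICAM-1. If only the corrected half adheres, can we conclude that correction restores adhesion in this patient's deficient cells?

You will be expanding a mixture, and any members that don't divide will be diluted away. That may well happen here, since LFA-1 revertant memory cells can fail to proliferate while deficient cells grow normally. A project about reversion itself would need uncultured blood.

Your question, however, concerns the deficient cells. Both halves will come from the same expanded line, so they will start with the same share of revertants, whether that is 1% or none. Their loss cannot create a difference between the halves. Yes, that result would support your conclusion, and we will grow, split and edit the line as requested.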